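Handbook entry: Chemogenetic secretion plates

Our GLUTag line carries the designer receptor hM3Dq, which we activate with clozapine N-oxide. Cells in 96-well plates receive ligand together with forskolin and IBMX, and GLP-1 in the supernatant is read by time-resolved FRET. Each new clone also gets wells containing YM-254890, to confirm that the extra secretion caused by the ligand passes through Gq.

1. Replace forskolin/IBMX with 300 nM phorbol 12-myristate 13-acetate (PMA). YM-254890 itself suppresses forskolin/IBMX-evoked secretion, even at 100 nM, which can mimic receptor blockade. PMA acts downstream of Gq, and its response is spared.
2. Include ligand-free PMA wells with and without inhibitor. These must agree before you attribute any loss to the receptor.
3. Check that the ligand still increases release over PMA alone, because receptor effects can vary with the stimulus.
4. Compare the ligand's percentage boost between vehicle and inhibitor groups, using each group's own PMA-only wells so that treatments are matched.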